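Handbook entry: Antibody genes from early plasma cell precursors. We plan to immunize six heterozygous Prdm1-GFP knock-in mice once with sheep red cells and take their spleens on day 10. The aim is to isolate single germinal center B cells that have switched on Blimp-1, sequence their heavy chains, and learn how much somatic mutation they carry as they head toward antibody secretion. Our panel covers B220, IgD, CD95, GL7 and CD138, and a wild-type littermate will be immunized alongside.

A quick sort through the usual GL7-positive gate would leave out reporter-bright cells that have little or no GL7 yet are about as mutated as germinal center cells. They probably lose GL7 while becoming plasma cells. Reading GL7 and GFP together is a workable way to include them, although it has not been shown to raise yield or purity.

1. Gate B220-positive, IgD-low, CD95-positive cells with no GL7 restriction, so that the bright cells remain available.
2. Plot GL7 against GFP. Set the detection threshold on the littermate's germinal center cells, which show background fluorescence, and divide the positive range into dim and bright.
3. Collect three fractions: GL7-positive dim, GL7-positive bright, and GL7-low or negative bright. Count each, because the size of the added fraction must be measured in your own spleens.
4. Reject GL7-negative dim cells and conventional B220-intermediate, CD138-positive plasma cells. Both are mostly unmutated this early, which is why merely removing GL7 from the gate is not enough. Keep GL7-low dim cells apart, as their mutation status is uncertain.
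5. Do not exclude on CD138 alone or apply light or dark zone gates, because these remove wanted cells.
6. Index-sort single cells straight into 10 μl of capture buffer per well for reverse transcription and PCR. Skip feeder culture, where brighter GL7-positive cells hardly ever form clones and only about a tenth of dim cells do.
7. Sequence heavy-chain variable regions. Keep in-frame sequences without premature stops, and assess bases with quality scores of at least 30. Percent mutation is 100 × germline mismatches ÷ bases assessed. Follicular B cells give the background, and GFP-negative germinal center cells give the mutated reference.
8. If unmutated cells contaminate the GL7-low bright fraction, first try tightening its plasma cell boundary using the recorded B220, CD95 and CD138 levels.

Report mutation for all three collected fractions, including the bright cells outside the GL7 gate.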